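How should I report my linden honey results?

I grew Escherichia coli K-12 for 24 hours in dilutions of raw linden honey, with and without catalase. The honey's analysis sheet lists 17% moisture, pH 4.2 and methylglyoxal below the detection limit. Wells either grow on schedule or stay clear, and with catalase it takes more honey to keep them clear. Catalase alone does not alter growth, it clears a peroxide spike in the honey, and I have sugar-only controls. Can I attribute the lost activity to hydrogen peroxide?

Yes, the usual interpretation applies here.

That reading becomes doubtful in honeys rich in methylglyoxal (MGO), such as manuka. Catalase can lessen inhibition by MGO as well as destroying peroxide, so those honeys need matched MGO controls, with and without the enzyme, before the rescue is assigned. Your honey has no detectable MGO, so there is no meaningful MGO inhibition for catalase to relieve. A matched control would just repeat your sugar-only wells.

Because your cultures grow in an all-or-nothing way, compare minimum inhibitory concentrations instead of delays. For each series, take the lowest honey concentration that prevents growth through 24 hours. Report both values and the fold increase with catalase, and describe that shift as peroxide-dependent activity. If every catalase well grows in a replicate, give its value as greater than the highest concentration tested.

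Compare any inhibition that survives catalase with the sugar-only series at the same concentration. Whatever exceeds the sugar effect can be reported as other non-peroxide activity, which honeys can show at high concentrations even without MGO.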